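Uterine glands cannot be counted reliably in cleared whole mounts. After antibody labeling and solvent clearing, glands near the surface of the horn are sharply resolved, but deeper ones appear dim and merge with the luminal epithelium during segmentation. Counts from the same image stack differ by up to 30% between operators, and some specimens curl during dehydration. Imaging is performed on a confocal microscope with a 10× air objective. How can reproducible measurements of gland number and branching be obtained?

I would label glands separately from the lumen and count each gland where its duct joins the luminal epithelium. Stain for FOXA2, which marks gland nuclei, together with E-cadherin or keratin 8 for continuous epithelial outlines. Put FOXA2 in the far-red channel, which suffers least at depth.

The dimming is most likely optical, because an air objective focusing into solvent produces increasing spherical aberration. Ramp laser power with depth, use z steps of about 3 to 5 µm, and check that z distances are corrected for refractive index, roughly 1.56-fold for BABB or dibenzyl ether. Otherwise, the glands will appear flattened and branch lengths will be wrong.

Poor antibody penetration is the next candidate, followed by incomplete clearing. To distinguish them, flip a specimen and image it again. If the dim glands brighten, the problem is optical. If the core stays dim even on a freshly cut cross-section, use 3 to 5 mm segments and incubate with primary antibody for five to seven days and secondary for two to three. Cloudiness usually means residual water, so add another change of fresh absolute methanol.

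To prevent curling, fix horns straight on filter paper without stretching, embed them in 1% low-melting agarose after staining, and dehydrate in 20% steps. Match the cycle or pregnancy stage and horn region across animals.

For analysis, segment the lumen first, subtract it, and skeletonize the remaining glands in Fiji or Imaris. Fix the thresholding method and minimum branch length in advance, and exclude truncated glands from branching measurements. Report glands per millimeter of horn and branch points per gland, with the mouse as the replicate. Have two blinded operators score the same five stacks, aiming for agreement within about 10%.

If deep glands still merge, open the horn lengthwise and image it flat, or use a solvent-compatible immersion objective or light-sheet microscope. FOXA2-stained serial sections provide a good independent check on counts.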